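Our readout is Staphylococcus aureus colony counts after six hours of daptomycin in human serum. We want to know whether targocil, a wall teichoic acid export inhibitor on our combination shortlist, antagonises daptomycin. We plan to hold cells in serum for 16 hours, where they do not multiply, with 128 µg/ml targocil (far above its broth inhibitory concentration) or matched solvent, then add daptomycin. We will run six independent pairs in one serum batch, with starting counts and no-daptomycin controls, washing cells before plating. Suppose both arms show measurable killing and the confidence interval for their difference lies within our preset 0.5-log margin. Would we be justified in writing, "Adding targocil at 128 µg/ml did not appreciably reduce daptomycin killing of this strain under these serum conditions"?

The proposed sentence concerns the effect of adding a stated concentration, for one strain, under one set of conditions. Each possible objection must be tested against that claim.

Targocil's inhibitory concentration is defined in broth, where cells divide and little protein is present to bind the drug. Neither condition holds here. Serum may lower the free concentration, and non-dividing cells may depend less on teichoic acid export, so even 128 µg/ml does not guarantee target inhibition. That would undermine a claim that blocking export has no effect on daptomycin killing. However, the sentence says only that targocil was added, and it remains true if binding or inactivity explains the result.

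Sixteen hours in serum could also make cells so tolerant that there is no killing left to antagonise. Measurable killing in both arms excludes this, and countable survivors would exclude the opposite problem of both arms reaching the detection limit.

Targocil might itself change viability or clumping, and hence colony counts. The starting counts and no-daptomycin controls reveal such shifts and allow killing to be calculated against each arm's own baseline. Washing addresses drug carryover onto the plates, while matched solvent accounts for the vehicle.

The remaining issue is whether six pairs can support a negative conclusion. A merely non-significant difference could not, but a confidence interval inside a preset margin positively bounds the effect, here to about threefold in survival. Excessive noise would have widened the interval beyond that margin. Using one serum batch limits generalisation, which the words "these serum conditions" already acknowledge.

None of these objections defeats the claim as worded. The experiment should proceed as planned, and the stated outcome would justify the sentence, reported with the killing in each arm, the interval and the 0.5-log margin.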